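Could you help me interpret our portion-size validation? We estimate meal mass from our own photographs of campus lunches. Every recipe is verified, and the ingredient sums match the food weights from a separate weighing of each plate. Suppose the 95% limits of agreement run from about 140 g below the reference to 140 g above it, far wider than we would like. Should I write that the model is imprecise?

Reference masses like yours are built by adding ingredient weights, so one hugely overstated entry can create a huge residual. In Nutrition5k, a few such entries stretch the mass limits to as much as ten times their corrected width, making models look much less precise than they are.

Your verified recipes and matching independent weighings already exclude gross reference errors, so your reading is right. Keep every meal, calculate prediction minus reference, and report the mean difference plus or minus 1.96 standard deviations. Describe that spread as the model's imprecision.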